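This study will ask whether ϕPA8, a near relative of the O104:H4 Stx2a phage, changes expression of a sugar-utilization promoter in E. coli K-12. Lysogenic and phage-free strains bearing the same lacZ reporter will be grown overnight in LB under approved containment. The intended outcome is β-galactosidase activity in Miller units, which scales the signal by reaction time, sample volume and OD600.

We will validate the OD denominator first. Certain K-12 lysogens of this kind multiply normally in LB before sinking to roughly 10–30% of parental final OD, with induction the probable cause. Dividing by that value could inflate apparent expression.

Both strains will be monitored in triplicate for 24 hours. Before interpreting low yield metabolically, we will compare stx2a/gapA qPCR ratios between exponential starters and endpoints. A decline accompanied by a thousands-fold increase will be recorded as probable lysis. If the lysogen alone falls clearly from its peak, samples taken before the fall will replace overnight samples for both strains.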